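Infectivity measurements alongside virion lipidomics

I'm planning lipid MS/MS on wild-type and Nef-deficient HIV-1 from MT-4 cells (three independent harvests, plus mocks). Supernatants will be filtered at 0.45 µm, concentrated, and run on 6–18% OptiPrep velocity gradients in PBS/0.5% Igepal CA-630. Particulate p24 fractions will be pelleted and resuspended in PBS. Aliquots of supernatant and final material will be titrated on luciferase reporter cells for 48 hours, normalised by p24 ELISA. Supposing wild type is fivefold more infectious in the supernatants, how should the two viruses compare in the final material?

Let's follow a virion through the preparation. In the supernatant it has a lipid envelope carrying the Env spikes it needs for entry, and filtration and gentle concentration should largely preserve that. We might worry that purification damages or loses the two viruses unequally. But they have similar size and density, and p24 normalisation absorbs simple losses, so erasing the difference would take a fivefold selective loss of wild-type infectivity. Iodixanol and pelleting alone are unlikely to do that.

Then we reach the gradient buffer. Igepal CA-630 is a membrane-solubilising detergent, and 0.5% is roughly thirty to a hundred times its critical micelle concentration. It runs throughout the gradient, so both viruses will lose their envelopes on entering it, with or without Nef. Much of the p24 will be released and stay near the top. Whatever still sediments will be surviving cores, immature Gag shells or aggregates. We could therefore recover a p24-positive pellet and think we had purified virions, but resuspending it in PBS won't restore the membrane or Env.

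The same step undermines the lipidomics. Envelope lipids will mostly move into detergent micelles, leaving us a detergent-resistant residue that doesn't represent the viral membrane. Igepal carryover will also suppress ionisation and add polymer peaks.

So we should expect both final preparations to be essentially noninfectious, with luciferase near mock levels even where p24 is measurable. The fivefold difference will be unmeasurable, and any ratio will reflect background divided by p24. We should leave Igepal out of the gradients, run them in plain PBS, and reserve detergent for aliquots lysed for the ELISA. After confirming in a pilot that p24 and infectivity sediment together, we would expect wild type to remain roughly fivefold more infectious per unit of p24.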